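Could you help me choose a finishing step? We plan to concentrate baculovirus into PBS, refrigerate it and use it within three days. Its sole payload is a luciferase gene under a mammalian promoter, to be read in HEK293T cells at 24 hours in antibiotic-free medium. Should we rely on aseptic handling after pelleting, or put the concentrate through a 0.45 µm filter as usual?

Decay in storage needn't concern you over just three days. Pushing enveloped particles through a membrane does invite a question, because a clean-up can dislodge anything loosely carried. When baculovirus holds free protein beneath its envelope, filtering the concentrate can sharply cut protein delivery, probably by tearing that envelope, although the titre hardly moves.

For that to hurt you, your signal would have to depend on protein brought in by the particles. Your cells will make their own luciferase from the delivered gene, and DNA delivery tolerates filtration.

Take the second route, which also lowers your contamination risk. Filter the concentrate into sterile tubes, titrate it, keep it at 4 °C and dose by that titre.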